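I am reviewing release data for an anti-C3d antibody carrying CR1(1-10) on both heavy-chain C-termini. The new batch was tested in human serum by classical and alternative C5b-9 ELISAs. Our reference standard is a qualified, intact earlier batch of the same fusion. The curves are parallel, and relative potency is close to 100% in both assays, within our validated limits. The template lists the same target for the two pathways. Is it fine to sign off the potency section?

Yes. A target of 100% is correct for both pathways with your reference.

Different targets become necessary when a two-unit fusion is measured against monomeric CR1(1-10). In that comparison, the fusion tends to be about 6-12 times as potent in the alternative pathway and only about twice as potent in the classical. The likely explanation is that its paired units bind neighboring C3b molecules, which the monomer cannot do in the same way.

Your standard is the same intact fusion as your sample. Whatever advantage pairing provides is present in both and cancels in the ratio, so there is no valency difference to allow for.

Calculate relative potency as usual: 100 × IC50(reference) / IC50(batch), using same-plate curves at the same serum dilution. Compare each result with its validated limits. A batch that had substantially lost bivalency would show reduced alternative-pathway potency against this standard, so your existing test can already reveal that defect. With parallel curves and both results in range, you can sign the potency section.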